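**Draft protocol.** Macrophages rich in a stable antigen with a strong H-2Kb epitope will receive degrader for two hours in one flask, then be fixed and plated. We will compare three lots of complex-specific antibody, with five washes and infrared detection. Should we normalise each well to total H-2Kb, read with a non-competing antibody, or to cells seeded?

**Comments.** Dividing by a treatment-sensitive pool can mislead, as when AKT inhibitors lower total AKT and inflate the phosphorylated fraction. Degradation can similarly shift total H-2Kb, upwards and probably through extra peptide, masking induction.

But this needs the reference to respond differently between the samples compared. Your wells all come from one flask, fixed before splitting, so any rise is common to them all. Total H-2Kb simply tracks how many cells survive washing, which seeding counts cannot do.

1. Mix the fixed cells well and plate replicate wells for each lot.
2. Subtract background in both channels.
3. Divide by total H-2Kb and compare the lots.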